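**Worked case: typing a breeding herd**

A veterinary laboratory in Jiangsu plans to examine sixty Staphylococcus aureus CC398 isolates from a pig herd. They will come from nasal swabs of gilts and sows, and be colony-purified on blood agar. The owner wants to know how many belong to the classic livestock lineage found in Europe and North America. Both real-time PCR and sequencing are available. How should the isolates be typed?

The quick option, the three canonical SNPs, recognises a narrow target in a population that may hold its relatives. That causes undercounting when the relatives belong in the desired total. An antibody that misses one splice form of the fly protein Mmp1, for example, cannot report all Mmp1.

Likewise, China's separate animal-adapted CC398 clade types as human, so a count of all livestock-associated isolates would need a tree containing regional animal genomes.

This owner, though, is asking about the classic lineage alone. Regional isolates may well be present, but they lie outside that lineage and are correctly excluded. Run the three SNP assays by PCR with routine controls, and report the number with the livestock profile as the classic-lineage count.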